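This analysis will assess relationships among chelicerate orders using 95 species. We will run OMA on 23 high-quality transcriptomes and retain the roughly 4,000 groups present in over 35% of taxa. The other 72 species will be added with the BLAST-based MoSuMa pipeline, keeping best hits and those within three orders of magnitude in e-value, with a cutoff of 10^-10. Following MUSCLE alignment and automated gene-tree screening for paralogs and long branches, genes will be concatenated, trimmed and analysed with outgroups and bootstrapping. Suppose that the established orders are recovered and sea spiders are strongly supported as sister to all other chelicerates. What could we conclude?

OMA defines orthologous groups from the best transcriptomes, and MoSuMa extends them by sequence similarity. A BLAST hit can be a paralog, particularly when the true ortholog is missing from a transcriptome, so some wrong assignments are expected. The narrow e-value window limits distant matches, and gene-tree screening removes conspicuous errors. To create a false position for sea spiders, the remainder would have to favour the same wrong branch across many of roughly 4,000 genes. Scattered mistakes mostly add noise, and recovery of the established orders argues against widespread misassignment.

We will therefore read the result as strong support for Pycnogonida being sister to Euchelicerata, the clade containing horseshoe crabs and arachnids. This agrees with the conventional placement from morphology and molecular data. It would identify the deepest split among living chelicerates, without implying that sea spiders are ancestral to the others. Arachnid monophyly and relationships among the remaining orders will be judged from the support for their own nodes.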